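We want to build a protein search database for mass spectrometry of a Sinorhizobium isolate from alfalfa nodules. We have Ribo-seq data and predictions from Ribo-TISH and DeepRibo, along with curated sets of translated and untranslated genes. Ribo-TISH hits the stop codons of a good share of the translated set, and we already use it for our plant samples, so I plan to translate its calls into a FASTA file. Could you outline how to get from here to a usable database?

Your confidence in Ribo-TISH rests on stop codon hits, and your organism is a bacterium. On bacterial data, this caller often returns only a short terminal portion of a gene, which still has the correct stop. Translating those calls would give you a database missing much of each affected protein, and peptides from the missing regions could never be identified. Choose the caller by how much of each gene it recovers before exporting anything.

1. Convert the curated genes and both prediction sets to BED files of coding regions.

2. For each caller, run `bedtools intersect -u -s -f 0.7 -r -a expressed.bed -b orfs.bed | wc -l` and divide by the size of the translated set. A gene now earns credit only if it and one same-strand call overlap by at least 70% of both their lengths. This conventional cutoff should be your main measure of sensitivity.

3. Record the values at `-f 0.01` and `-f 0.9` too. The first shows whether anything was called there, and the second shows whether the length is nearly right. With a fragment-prone caller, the loose value can exceed the main one roughly tenfold.

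4. If you see a big decline, examine the genes matched only at 1% in a genome browser for internal pieces or calls on adjacent genes.

5. Require matched pairs to share a stop as well, because a wrong frame gives a wrong protein.

6. Score the untranslated set identically, taking the unmatched proportion as specificity. Do not count predictions at unlabeled loci as errors.

7. Build the FASTA from the caller that retains good sensitivity at 70% with acceptable specificity, using the bacterial genetic code, and include your curated translated genes.

Treat the resulting N-termini and any internal ORFs as provisional until you have direct evidence, such as initiation-site profiling.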